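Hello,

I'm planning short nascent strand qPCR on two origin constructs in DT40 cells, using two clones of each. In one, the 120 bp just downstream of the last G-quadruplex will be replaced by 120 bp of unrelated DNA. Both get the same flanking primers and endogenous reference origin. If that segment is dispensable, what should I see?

Hello,

Editing between a landmark and a measuring point can leave you sampling different parts of an uneven signal, which then looks like a change in amount. Plasma dried on glass-fiber strips is like this: for unknown reasons, pieces cut beside the red cells yield more protein than pieces further along.

That trouble requires a change of position. Simply deleting your segment would draw the amplicon towards the motifs and could make the origin look stronger, so you would need new primers at a matched distance.

You are putting back as many bases as you remove, however, and with spacing preserved, one shared pair is appropriate. Go ahead, and expect similar enrichment from both constructs.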